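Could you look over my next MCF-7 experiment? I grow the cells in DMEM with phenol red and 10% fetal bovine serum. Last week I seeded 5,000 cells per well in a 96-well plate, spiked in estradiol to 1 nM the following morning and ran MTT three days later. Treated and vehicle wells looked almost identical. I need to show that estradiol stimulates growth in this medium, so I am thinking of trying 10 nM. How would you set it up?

Seed about 1,000 cells per well and replace all the medium daily, keeping estradiol at 1 nM. After overnight attachment, remove the seeding medium and immediately add 100 µL of fresh, warm medium containing estradiol or matched solvent. Repeat every 24 hours in both groups.

These cells condition their medium in a way that blunts the estradiol response, so your flat result need not mean serum estrogen has saturated the receptor. Raising the dose, re-dosing or topping up leaves that medium behind. Evidence is limited, so run unchanged wells alongside and confirm with counts.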